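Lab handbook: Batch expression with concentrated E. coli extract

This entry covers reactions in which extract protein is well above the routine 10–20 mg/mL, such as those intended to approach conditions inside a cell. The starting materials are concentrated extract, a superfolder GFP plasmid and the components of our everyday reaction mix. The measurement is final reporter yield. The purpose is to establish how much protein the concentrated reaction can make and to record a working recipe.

A quick run with the everyday mix can wrongly suggest that concentrated extract is inherently poor. Its yield may fall severalfold largely because it needs more NTPs.

1. Record final extract protein without RNA, since this guides the dose.
2. Pipette NTPs separately so they can vary. Here, 1× is 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP.
3. Compare 1×, 2× and 3× in concentrated and routine extract, extending toward 6× while yield rises. This is the essential step, because doses that restore concentrated extract inhibit routine reactions.
4. Refine magnesium afterward, counting carryover, because each 1× contributes about 3.3 mM of nucleotide that binds it. Magnesium alone seldom repairs the loss.
5. Measure GFP bands from unboiled SDS-PAGE samples against same-gel standards to avoid extract autofluorescence.
6. Titrate again after changing energy source or adding dialysis, as both move the optimum.
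7. Confirm on another day, because the supporting evidence is narrow, especially for T7 templates. Success means getting close to routine yield.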